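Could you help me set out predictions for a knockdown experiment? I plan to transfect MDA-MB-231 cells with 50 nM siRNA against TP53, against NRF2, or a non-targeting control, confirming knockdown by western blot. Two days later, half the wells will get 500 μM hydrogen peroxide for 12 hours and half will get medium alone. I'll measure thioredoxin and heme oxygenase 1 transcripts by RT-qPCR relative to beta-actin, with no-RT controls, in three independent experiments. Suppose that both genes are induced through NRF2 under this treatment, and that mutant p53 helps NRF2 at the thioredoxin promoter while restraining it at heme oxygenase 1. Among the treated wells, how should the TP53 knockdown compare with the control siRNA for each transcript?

The peroxide is the reagent with the most opportunity to do something besides its intended job. It oxidises many targets other than KEAP1 and can activate AP-1 and stress kinases, so another oxidant might give a different response. To overturn your prediction, those routes would have to dominate the induction of these genes. You are supposing that both are induced through NRF2 under this treatment, and your NRF2 siRNA tests that directly. The choice of oxidant therefore limits how far you can generalise, but it leaves this comparison intact.

The medium also acts on the peroxide, since pyruvate, serum and the cells themselves consume it. Your 12 hours will probably amount to an early pulse followed by recovery, and wells with fewer cells will receive more peroxide per cell. If TP53 knockdown reduced cell number substantially, it could inflate the heme oxygenase 1 response. After two days, though, I would expect a modest difference, and a stronger effective dose should push both transcripts upwards, which would not explain them moving apart.

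The transfection lipid and 50 nM duplex can cause mild stress of their own, but the non-targeting wells share that exposure. Peroxide could also disturb beta-actin in badly injured cells, although that would shift both normalised values in the same direction. These handling effects would need to be large and unequal between the siRNAs to matter, and nothing here suggests that they are.

Among the peroxide-treated wells, you should expect TP53 knockdown to give lower thioredoxin mRNA and higher heme oxygenase 1 mRNA than the control siRNA. Thioredoxin loses the help of mutant p53, so its induction is blunted, though it need not fall to the untreated level. Heme oxygenase 1 is released from restraint and rises further. NRF2 knockdown, by comparison, should reduce both.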